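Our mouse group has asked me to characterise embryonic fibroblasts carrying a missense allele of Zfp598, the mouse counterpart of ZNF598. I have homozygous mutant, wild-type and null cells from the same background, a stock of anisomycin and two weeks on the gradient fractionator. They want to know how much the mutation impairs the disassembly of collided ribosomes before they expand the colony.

The choice of peaks will matter more than anything else. I might expect halfmers, messages with an extra 40S, to mark splitting and vanish with the enzyme. In human cells, though, anisomycin induces them even after ZNF598 deletion. They might be initiation complexes held up in 5′ untranslated regions, but that is unproven. Counting them could make a dead allele look partly functional, and normalising them to the null would only magnify noise if the controls barely differ.

The response that deletion does suppress is the shift out of polysomes into 60S and 80S together. I will build my plan around that.

1. I will run a time course near 500 nM anisomycin and choose the time that best separates wild type from null.
2. I will profile all three genotypes with and without drug, in biological triplicate.
3. I will integrate polysomes, 60S and 80S as fractions of total ribosomal absorbance. Halfmers get consistent boundaries and their own column.
4. For each region, I will calculate Δ as the treated fraction minus its unstressed partner.
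5. Percentage impairment will be 100 × (Δwild type − Δmutant)/(Δwild type − Δnull). I cannot assume that Δnull is zero.
6. I will average the regions whose control gap clearly exceeds noise. They describe one redistribution, so they should agree, and my error bars must come from independent cultures.
7. I will compare unstressed profiles, because lighter ribosome loading could pass for impairment. If they differ, I will assess elongation by harringtonine runoff with puromycin labelling, as the polysome-to-monosome ratio cannot establish speed.

The evidence comes from one human neuroblastoma line, and the composite is still a proposal. Before trusting it in mouse cells, I need to see my stressed null retain more polysomes, with less 60S and 80S, than stressed wild type. I also will not read the percentage as a measure of protein abundance.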